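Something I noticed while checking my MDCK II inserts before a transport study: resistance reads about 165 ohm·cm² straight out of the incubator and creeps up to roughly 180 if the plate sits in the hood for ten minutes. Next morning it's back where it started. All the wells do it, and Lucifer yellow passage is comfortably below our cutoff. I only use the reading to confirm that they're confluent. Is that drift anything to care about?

No, that's normal, and it's almost certainly the plate cooling. Ions move less freely at lower temperatures, so resistance rises, and a change of about 9% after ten minutes in the hood fits that well. The medium also loses CO₂ and turns slightly alkaline, which may contribute a little. Your values are reasonable for MDCK II, which is a naturally low-resistance line, and the overnight return to baseline and low Lucifer yellow passage both say that the monolayers are fine.

For a confluence check, just read them at a consistent point, either straight out of the incubator, one plate at a time, or after 15 to 20 minutes at room temperature. Subtract a blank insert in the same medium at the same temperature, and set your acceptance threshold under those conditions.

The only time it could mislead you is if you compare readings before and after the transport study, since a warm reading following a cool one can look like a small loss of integrity. Take both in the same buffer at the same temperature, and go ahead with the study.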